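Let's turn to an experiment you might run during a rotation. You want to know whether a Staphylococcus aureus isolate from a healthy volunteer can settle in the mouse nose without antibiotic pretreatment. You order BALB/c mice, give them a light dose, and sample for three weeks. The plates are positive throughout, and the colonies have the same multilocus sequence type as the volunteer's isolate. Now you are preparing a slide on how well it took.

Ask yourself what those plates would look like if it hadn't taken at all. They could look exactly the same. Mice can arrive with their own S. aureus, which may keep yours out, and it can match yours at all seven genes used for sequence typing. Such matches have been noticed at one facility, so I can't tell you how common they are. You have to check your own animals.

So culture noses and feces from every shipment before you dose. Freeze what grows, set carrier cages aside, and keep sham-dosed mice in their own cages, because screens miss things.

Then comes the step that matters most, which is finer typing. Sequence the spa repeats from several colonies per mouse, from your stock, and from any residents. A different spa type points to another strain. A match supports your case, but if residents share it, or you never screened, you need whole genomes or a validated strain-specific marker.

Until then, your slide should say, "The mice carried S. aureus of this sequence type, and its origin is unconfirmed."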